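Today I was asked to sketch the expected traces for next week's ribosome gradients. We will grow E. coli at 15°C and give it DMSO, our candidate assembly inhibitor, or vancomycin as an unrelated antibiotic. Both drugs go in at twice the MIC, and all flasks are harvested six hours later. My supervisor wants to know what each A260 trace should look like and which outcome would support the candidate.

Six hours at 15°C is about one doubling, long enough for vancomycin to produce a particle of its own. I will draw that trace with 30S, 50S and 70S peaks plus a feature near 40S, which DMSO should lack. Its height stays unspecified, since evidence is limited and lysis is only a proposed explanation.

Real 50S precursors land there too, so that peak alone cannot support our candidate. I will request radiolabeled samples at five minutes and one hour, mass spectrometry for assembly factors such as DeaD, and a washout chase to see whether the particles mature.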